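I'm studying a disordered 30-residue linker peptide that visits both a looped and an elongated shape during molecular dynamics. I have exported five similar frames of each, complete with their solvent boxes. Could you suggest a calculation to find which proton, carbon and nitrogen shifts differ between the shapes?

Plan on DFT with implicit solvent only. Retaining the hydration shell looks more realistic, but each frame's waters push its shifts in different directions. At five frames per shape, you could lose most of your distinguishing nuclei. Accept the low amide proton values, since an error common to both shapes drops out.

First, relax the frames with PM7 while the first water shell stays frozen, then discard all water. Next, run SPARTA+, PPM and UCBShift-X, which can match or beat DFT at separation for the nuclei they cover. Follow with GIAO calculations at ωB97X-D3/cc-pVDZ in COSMO (ε = 78.4), and convert to referenced shifts.

Evaluate S = |mean difference| / √[(s₁² + s₂²)/2], using the standard deviations within each shape. Do this everywhere, as neither element nor atom type reliably marks a good reporter. Prioritize nuclei exceeding 3.29 in several methods, and question amides whose hydrogen bond partner switches from water to peptide.

This advice has not held uniformly, so test one hydrated fragment across all ten frames and see whether S falls.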